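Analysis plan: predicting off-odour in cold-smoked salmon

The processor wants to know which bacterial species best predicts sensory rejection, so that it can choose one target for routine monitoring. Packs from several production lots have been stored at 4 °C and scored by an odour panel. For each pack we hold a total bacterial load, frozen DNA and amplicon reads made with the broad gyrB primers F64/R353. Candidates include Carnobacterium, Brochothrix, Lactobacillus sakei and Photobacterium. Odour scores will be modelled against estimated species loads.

In many food Firmicutes, most reads from these primers come from the paralogue parE. It accounts for roughly 70–95% of Carnobacteriaceae reads, 80% of Brochothrix reads and 30% of L. sakei reads, whereas Proteobacteria give only gyrB. A gyrB-only table would cut Carnobacterium counts about 3- to 20-fold and leave Photobacterium counts intact. The distortion would vary with each pack's composition and could favour the wrong monitoring target. All predictors will therefore use both genes.

1. We will collect gyrB and parE from multiple genomes of each expected species, trim them to the amplified region, and record gene and species.
2. Reads will be classified against this combined reference. Thresholds will follow its within-species and between-species distances, since gyrB identity within a species can fall to 94–95%.
3. A species' proportion will be its gyrB plus parE reads, divided by all reads of both genes in that pack. No sum will be halved, as pooling is not expected to inflate these species.
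4. We will track parE / (gyrB + parE) by species and pack. Standard deviations up to about 13 percentage points are ordinary, and larger variation will prompt a review of counts and assignments.
5. Any lineage tally will treat the genes separately, to avoid counting one strain twice.
6. Proportions will be multiplied by total load. Before modelling odour, we will check a mock community and regress estimated loads against species-specific qPCR for a subset of packs, on log scales, examining each species' residuals.
7. Validated log loads will enter the odour model, with lot as a grouping factor.

Pooling has had little validation, and loads will remain semiquantitative. Brochothrix can still be underestimated by tens of times, so sparse reads will not exclude it. Genus-level 16S will check for missed taxa, and any change of PCR conditions will require new measurements of the parE shares.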